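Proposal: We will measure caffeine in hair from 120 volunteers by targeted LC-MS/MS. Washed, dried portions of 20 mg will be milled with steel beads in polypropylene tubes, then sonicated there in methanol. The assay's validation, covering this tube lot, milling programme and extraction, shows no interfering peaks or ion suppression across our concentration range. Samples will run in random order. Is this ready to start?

Review: I paused at the use of one vessel for both grinding and extraction. A container worn by hard objects can give up its own ingredients to a solvent. In untargeted hair work, bead-scratched plastic adds false features and can suppress real ones, which is why the dry powder is moved to a clean tube and weighed before methanol is added.

To spoil this study, however, those contaminants would have to overlap with the caffeine signal or change its response. The validation tested both possibilities with the same tubes, scratched and extracted in the same way, and caffeine is all that will be reported. I recommend proceeding as written. Add the methanol to the milling tube, keep all the powder, and report caffeine per milligram of hair weighed in.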